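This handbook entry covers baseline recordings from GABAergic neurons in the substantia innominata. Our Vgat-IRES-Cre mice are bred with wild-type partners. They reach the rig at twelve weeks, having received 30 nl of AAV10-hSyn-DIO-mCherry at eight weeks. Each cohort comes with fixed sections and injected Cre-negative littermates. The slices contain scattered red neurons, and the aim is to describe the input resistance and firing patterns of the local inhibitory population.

Select red cells as usual. Vgat labeling becomes misleading with an inherited reporter, which preserves developmental Cre activity and can mark most cholinergic neurons here. These mice received their reporter as adults, so earlier activity left no mark.

1. Examine the Cre-negative sections. They should be essentially dark, because label there is independent of Cre. Otherwise, lower the titer or change the batch.
2. Run Vgat in situ hybridization, because specificity differs among labs. Divide double-labeled cells by all red cells in the recording area, aiming for 95% or more.
3. Prepare 250 µm coronal slices in cold NMDG solution, which protects adult tissue. The four weeks needed for expression have already passed.
4. Patch red neurons away from the needle track to avoid damaged cells. Patchy coverage is acceptable because you need only a few.
5. Include biocytin so that you can confirm identity afterward.

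For cholinergic projects in this region, a ChAT-Cre cross usually matches virus in specificity. Either is acceptable once verified by ChAT staining.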